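A sparse harvest from three rounds of enzyme digestion might suggest that early rhesus placenta has few epithelial cells to give. In fact, most can emerge in later rounds, perhaps once overlying material has cleared. What a procedure collects most readily may be a small, atypical part of what is there.

Exercise.

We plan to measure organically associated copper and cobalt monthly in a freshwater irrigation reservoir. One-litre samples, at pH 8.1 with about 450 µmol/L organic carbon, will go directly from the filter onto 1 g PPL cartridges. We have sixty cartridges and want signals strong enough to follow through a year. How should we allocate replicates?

Solution. The retained material is like the early digests, while the effluent, like the leftover tissue, probably holds most of the target, because charged ligands are poorly adsorbed. Replicates would all repeat that loss, and seasonal changes could disappear near the blank.

The adjustment here is to pH rather than duration. River water loaded at pH 2 gives about twice the copper and four times the cobalt, since quadrupled carbon retention exceeds the cost of dissociation. The copper benefit fails by mid-estuary, and for a reservoir both gains are only likely. First spend eight cartridges on triplicates and a blank at each pH, acidifying filtrate with trace-metal-grade HCl. If blank-corrected yields favour pH 2, use it throughout, with triplicates and a blank each month.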